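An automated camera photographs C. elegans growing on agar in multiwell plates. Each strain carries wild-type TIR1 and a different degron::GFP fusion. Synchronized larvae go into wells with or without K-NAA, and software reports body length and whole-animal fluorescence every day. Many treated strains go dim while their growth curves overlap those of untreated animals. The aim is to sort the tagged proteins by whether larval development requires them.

Start with what generates each reading. Growth stops when a protein falls below a necessary level in particular cells at a particular time. Fluorescence sums detectable protein across the body. A dim animal can therefore still have enough where it counts.

Next, the outcome depends on the ligand. IAA can arrest a strain that K-NAA lets mature, even with similar GFP loss, while K-NAA can be harsher for other targets. The cause and frequency are unknown. Since neither brightness nor ligand identity predicts the stronger treatment, both must be measured for every strain.

Each needs its own baseline, which gives two differences:

D1 = percent arrested on 4 mM IAA − percent arrested on matched ethanol.

D2 = percent arrested on 4 mM K-NAA − percent arrested on plain agar.

Use at least 100 animals per condition, image through day four, and confirm stages and gonads by microscopy. Run the TIR1-only parent identically.

With healthy controls, a reproducibly positive D1 or D2 indicates a requirement, so never average them. "No requirement detected" demands normal development and verified depletion across several tissues under both ligands.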